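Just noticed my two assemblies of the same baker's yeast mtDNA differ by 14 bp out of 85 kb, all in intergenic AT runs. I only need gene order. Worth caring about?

No, 14 bp in intergenic AT runs won't affect gene order. Those runs are where sequencing and assembly most often miscount, and yeast mtDNA is full of them, so a difference this small is ordinary.

Use whichever assembly has better read support, or either if they're comparable, and note which one you chose. There's no need to polish or reassemble.

When you compare its gene order with other genomes, start them all at the same gene and on the same strand. Assemblers open the circle at arbitrary points, which can make identical orders look rearranged.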